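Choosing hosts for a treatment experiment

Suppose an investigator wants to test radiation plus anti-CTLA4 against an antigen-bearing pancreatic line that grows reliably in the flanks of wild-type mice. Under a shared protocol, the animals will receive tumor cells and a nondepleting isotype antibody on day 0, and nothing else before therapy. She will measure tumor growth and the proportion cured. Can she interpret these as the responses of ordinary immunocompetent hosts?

She can. An antibody given at inoculation raises concern when it interrupts the first immune response to the graft. A single dose of depleting anti-CD8, for example, allows at least one antigenic pancreatic line to establish in every animal, and CD8 cells reappear within about three weeks. Restored numbers are no assurance of restored function, because in some models a passing immune blockade at implantation prevents later cures by radiation plus anti-CTLA4. It remains to be determined whether this applies three weeks after anti-CD8. Experiments using depletion therefore need undepleted treated controls and CD103 staining of tumor-specific CD8 cells.

Here, the only antibody given on day 0 is a nondepleting isotype. The early CD8 response proceeds, and these mice are already the undepleted hosts that such a control group would supply. The line also establishes reliably, so there is no reason to introduce depletion. The standard procedure applies.

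1. Inject the usual cell dose, and record take.
2. Measure tumors with calipers two or three times a week, estimating volume as length times width squared, divided by two.
3. When tumors reach the predefined size, randomize mice to control, radiation, anti-CTLA4 or the combination. Size sets the start date, since there is no CD8 recovery to await.
4. Deliver the treatments, with matching handling, anesthesia and control injections across arms.
5. Follow growth with the measurer blinded to group, and apply the same humane endpoints throughout.
6. Score cures by a definition fixed in advance, such as complete regression without regrowth during the specified follow-up.
7. Compare the combination with each single treatment and with the control.

The investigator should run the four arms as usual and report the outcomes as responses in immunocompetent mice.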